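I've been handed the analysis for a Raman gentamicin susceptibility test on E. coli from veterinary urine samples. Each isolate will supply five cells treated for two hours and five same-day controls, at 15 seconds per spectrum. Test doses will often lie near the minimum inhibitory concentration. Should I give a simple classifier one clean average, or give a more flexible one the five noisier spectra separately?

Averaging helps when the differences between individuals are noise. When they are different kinds of response, it turns something strong in a few into something faint in all. I remember that hiding a demonstration makes a minority of people copy all its choices, even the failures, for reasons unknown, while the group average merely suggests forgetfulness.

Do my cells come in kinds? At these doses they can. Some look untreated, some gain nucleic-acid intensity at the expense of protein, and some do the opposite. So I have two hidden subgroups where the psychologists had one, and mine cancel. Susceptible isolates would drift towards resistant calls.

I'll take the second route. Each spectrum gets its own isolate's control mean subtracted, then goes to a support vector machine with a radial kernel, because a flat boundary can't cut both tails from the middle. Three "effect" votes out of five at the susceptible breakpoint will mean susceptible. The size of the gain over averaging isn't established, so I'll compare both on the same held-out days and strains.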